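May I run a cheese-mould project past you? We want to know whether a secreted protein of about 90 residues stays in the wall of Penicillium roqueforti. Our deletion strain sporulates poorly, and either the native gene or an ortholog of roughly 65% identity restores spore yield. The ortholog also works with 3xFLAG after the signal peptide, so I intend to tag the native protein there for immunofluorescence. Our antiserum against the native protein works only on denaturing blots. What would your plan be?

Count spores from the new fusion strain before you invest in staining it. The same tag in the same position can spare one ortholog and inactivate the other. This is established for a pair of small secreted fungal proteins of about 55% identity. For your family and your somewhat closer pair, assume that tolerance is unknown and that the fusion could fail entirely. A strong band or a stained wall would not reassure me, because inactive fusions can be expressed and delivered to the native compartment.

1. Prepare tagged and untagged native genes with the same signal peptide, promoter and terminator, and introduce them into the same deletion strain.

2. Measure spore yield in about three independent tagged transformants. Include the untagged complement, the deletion with empty vector and the wild type in that experiment. Everything else depends on this comparison, and you are looking for yields like those of the untagged complement.

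3. If yields stay low, use your antiserum to compare tagged and untagged protein in culture supernatants. Address expression if the fusion is scarce. If it is well secreted, the first thing to try is another tag, position or ortholog. A single Strep tag at the same site is a reasonable candidate, since failure with 3xFLAG does not rule out the site. It will need its own spore counts.

4. Perform immunofluorescence on a fusion that rescues, with an untagged strain processed alongside it. Your functional tagged ortholog can serve as a surrogate.

5. Fractionate that strain and one making untagged native protein into medium, wall and cell contents. Blot with compartment markers. Your antiserum is suitable because these samples are denatured. Agreement supports a wall assignment, but does not establish patches or spots along the wall.

Start with the two native constructs and the spore counts. Unless the new fusion matches its untagged partner, do the imaging with the tagged ortholog you already have.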